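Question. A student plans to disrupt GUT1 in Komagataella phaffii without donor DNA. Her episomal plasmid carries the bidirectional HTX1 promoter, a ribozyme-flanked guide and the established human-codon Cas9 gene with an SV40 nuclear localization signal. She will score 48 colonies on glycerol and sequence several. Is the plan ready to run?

Model answer. The coding sequence and targeting signal are inherited from earlier work. Such parts can fail when combined with a different protein, because their success was only established with the original one.

In this yeast, that happens with MAD7. Human-codon MAD7 with SV40 usually yields almost no mutants, whereas the host's Set7 signal gives roughly 20–90%, depending on the exact coding sequence. The reason is unknown.

Here, however, the nuclease is Cas9, so nothing has been moved to a new partner. This combination works well in this host. She should keep the gene and its SV40 signal, transform, score her 48 colonies and sequence several poor growers as planned.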